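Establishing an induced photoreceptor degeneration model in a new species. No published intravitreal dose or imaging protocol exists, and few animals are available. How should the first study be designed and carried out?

Run a sequential dose-finding study in about four to six animals, treating one eye each and letting each result set the next dose. Define success beforehand, for example at least 50% outer nuclear layer loss from that eye's baseline with a preserved inner retina.

I would start with ATP, which works intravitreally in rats and cats. Sodium iodate is better if you want primary RPE injury, although its useful dose range is narrow. Obtain cadaver eyes first to measure vitreous volume, plan a needle path that clears the lens and practise fixation. Scale the dose from the most comparable species by vitreous volume, and begin at a third to a half of that estimate.

Establish anaesthesia with your vet and develop imaging before injecting anything. Two baseline sessions of OCT, fundus photography and ERG in both eyes will give you normal values and repeatability. Dilate the pupils, keep the corneas lubricated, adjust the focus and reference arm for eye length, and anchor volumes to the disc and any area centralis or visual streak.

Inject fresh, sterile, pH-neutral solution slowly through a 30 gauge or finer needle, with povidone-iodine preparation and analgesia. Keep the volume constant, around 50 µL for a rabbit-sized eye or 2 to 5 µL for a rat-sized one. Pause before withdrawing to limit reflux, then check pressure and perfusion.

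Give the fellow eye vehicle, ideally matched for osmolality, and check it against its own baseline, since damage there would make a between-eye comparison understate the loss. This is not expected with ATP, but damaging doses of sodium nitroprusside may injure the opposite eye, at least in ground squirrels. If you choose that agent or the fellow eye deteriorates, use separate vehicle-only animals as controls.

Examine and image both eyes on days 1, 3 and 7, then at weeks 2, 4, 8 and 12, repeating ERG at weeks 2 and 12. Wait at least two weeks before dosing the next animal. Double the dose if nothing happens, increase it by about half for insufficient loss, and step down for inner retinal damage or detachment. Rule out a failed injection before escalating, and agree stopping rules for pain, inflammation, sustained high pressure and bilateral vision loss.

Save at least two animals to repeat the best dose, and finish with histology matched to the scans to confirm your layer assignments.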